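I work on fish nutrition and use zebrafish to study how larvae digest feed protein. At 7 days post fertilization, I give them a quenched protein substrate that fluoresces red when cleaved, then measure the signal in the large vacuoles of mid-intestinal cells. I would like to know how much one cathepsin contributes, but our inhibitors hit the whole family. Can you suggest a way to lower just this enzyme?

The standard move is to inject a morpholino into the egg, but little of its effect survives a week. Put the morpholino in the water instead. Your vacuolated cells drink from the gut lumen, and enough unmodified oligo gets beyond their endosomes to act, without gavage or a penetrating conjugate.

1. On day 6, transfer larvae to 20 µM translation blocker, which takes 40 nmol for a 2 ml well. Put siblings in matched control oligo.
2. Add substrate 24 hours later, leaving the oligo present until you finish. Cathepsins can be long-lived, so include a 48-hour exposure with its own age-matched controls.
3. Locate the receiving segment with fluorescein-tagged oligo. Measure both cleavage and cathepsin immunostaining there, since you cannot assume knockdown elsewhere.
4. Confirm with a second oligo and a dose series, and check intake and transit with fluorescent microspheres in food.

Experience with this route is limited, which makes the protein measurement essential. Expect partial depletion, so any fall in cleavage may understate the enzyme's full contribution.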